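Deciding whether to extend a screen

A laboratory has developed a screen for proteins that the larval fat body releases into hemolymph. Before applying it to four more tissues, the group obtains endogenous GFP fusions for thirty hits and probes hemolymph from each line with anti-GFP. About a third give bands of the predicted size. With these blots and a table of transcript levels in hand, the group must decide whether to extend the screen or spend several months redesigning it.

The decision depends on how often the blot detects proteins that really circulate, since it can miss half or more. Blot at least five established hemolymph proteins identically, matching the candidates' tags and range of abundance, size and processing. The fraction detected, with every blank counted, estimates the confirmation rate of a perfect screen. If that is also near a third, these blots give no reason to redesign, although small panels are imprecise. If nearly all appear, suspect the screen. High transcript levels cannot replace this comparison, because well-expressed fusions can also escape detection.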